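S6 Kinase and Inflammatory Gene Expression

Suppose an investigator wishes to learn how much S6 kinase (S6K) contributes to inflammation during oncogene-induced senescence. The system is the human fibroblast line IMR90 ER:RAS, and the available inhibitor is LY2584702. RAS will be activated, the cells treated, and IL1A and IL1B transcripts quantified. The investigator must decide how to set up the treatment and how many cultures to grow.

Most people would first find a dose that suppresses phospho-S6, then count on a cytokine decrease like that produced by S6K depletion. This overestimates the effect. At 2 μM, renewed every two days, LY2584702 suppresses S6 phosphorylation in these cells, yet IL1A and IL1B mRNA decline only slightly. Both S6K knockdown and mTOR inhibition achieve more, for reasons that remain unsettled.

The design should therefore rest on a pilot that measures the transcripts themselves. Treat parallel cultures with vehicle, inhibitor, scrambled siRNA or combined S6K1/2 siRNA. Add 25 nM Torin1, which inhibits mTOR and is not S6K-specific, as a positive control alongside the knockdown. Keep the schedules matched and assay phospho-S6 and both cytokines on one day.

Persistent phospho-S6 under the drug calls for corrected dosing, and failed positive controls call for troubleshooting. Once those checks pass, calculate replication from the drug's own cytokine effect. When that effect is small, grow enough cultures to detect it, or choose combined knockdown if the question demands stronger suppression.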